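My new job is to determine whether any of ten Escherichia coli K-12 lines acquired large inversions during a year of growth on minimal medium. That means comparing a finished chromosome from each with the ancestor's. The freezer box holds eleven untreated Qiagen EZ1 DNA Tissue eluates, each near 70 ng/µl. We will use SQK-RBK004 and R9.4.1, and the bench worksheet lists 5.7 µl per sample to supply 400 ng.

Calling inversions takes plenty of reads across the breakpoints, so I am changing that worksheet. Those 5.7 µl would bring along too much EZ1 buffer, which reportedly hampers the transposase step above 2 µl, perhaps through sodium azide. Each tube will instead get 2 µl of eluate and 5.5 µl of water. That supplies 140 ng, and since about 125 ng can yield a closed chromosome, I see no need for cleanup. The cutoff is poorly documented, so I will test the ancestor at the original volume on the twelfth barcode.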